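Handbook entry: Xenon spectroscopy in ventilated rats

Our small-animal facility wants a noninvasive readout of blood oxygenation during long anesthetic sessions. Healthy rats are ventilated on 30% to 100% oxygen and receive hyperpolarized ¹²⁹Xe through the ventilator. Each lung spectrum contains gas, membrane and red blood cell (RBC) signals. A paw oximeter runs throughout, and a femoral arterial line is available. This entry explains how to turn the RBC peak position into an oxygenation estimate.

Most people would start with the human curve, on which the RBC shift rises with hemoglobin saturation, and expect a plateau once the oximeter reads 100%. In pigs, however, the shift falls as oxygenation rises and appears to keep falling after saturation. Rats reportedly share that direction, so build a rat calibration against arterial oxygen pressure (PaO₂).

1. Plan to resolve changes well below 2 ppm. The pig estimate is shift ≈ 208.8 − 0.01 × (PaO₂ − 180), in ppm, for about 180 to 390 mmHg. It rests on thin evidence and cannot supply rat values.
2. Hold lung inflation constant and allow about 20 minutes per oxygen level so that conditions settle. Measure PaO₂ just before each scan, because saturation barely distinguishes the higher levels.
3. Randomize the order or return to baseline, so that time under anesthesia cannot pass for an oxygen effect. Postpone gadolinium, which could confound shifts.
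4. Fit in the time domain with Lorentzian gas and RBC lines and a Voigt membrane line. Take starting values from your own averaged spectrum, because human bounds may exclude the peak.
5. Report the RBC-membrane separation with the gas-referenced shifts. A real RBC response changes the separation while the membrane stays nearly still. Equal movement of both suggests a reference effect.
6. Regress shift on measured PaO₂, including intermediate levels to reveal curvature. Compare a straight line with shift = a − b × ln(PaO₂), then invert the better fit to estimate pressure. This step matters most, since it establishes whether your rats keep responding beyond saturation.
7. Add linewidth and its interaction with shift only if they improve predictions in held-out rats, since extra terms can fit noise. Compare matching lobes, because both quantities vary regionally.

Use the curve only for healthy rats. Regional oxygen maps calibrated against systemic arterial blood remain unvalidated.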